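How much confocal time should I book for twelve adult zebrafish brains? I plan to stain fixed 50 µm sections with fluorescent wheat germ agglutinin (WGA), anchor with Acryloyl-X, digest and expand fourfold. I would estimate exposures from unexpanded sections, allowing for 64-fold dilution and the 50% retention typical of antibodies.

Your estimate lets a sturdy label vouch for another through a destructive step. Weak attachments fail first: a protein visible in yeast granules can vanish from them during isolation, probably by detaching, while standard markers stay.

Antibodies are your standard markers. WGA can be retained poorly in mouse brain, probably because it offers Acryloyl-X few lysines, so I suspect you would underbook. Results differ between labs, so check total signal in one zebrafish region before and after expansion.

In that pilot, also try biotinylated WGA (5–20 µg/mL), then acrylamide-modified streptavidin (10–20 µg/mL), each overnight and followed by washing. The streptavidin should fix the pattern into the gel as it polymerizes. After digestion and washing, add about 1 µM biotin-coupled fluorophore, and base your booking on the expanded pilot's exposures.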